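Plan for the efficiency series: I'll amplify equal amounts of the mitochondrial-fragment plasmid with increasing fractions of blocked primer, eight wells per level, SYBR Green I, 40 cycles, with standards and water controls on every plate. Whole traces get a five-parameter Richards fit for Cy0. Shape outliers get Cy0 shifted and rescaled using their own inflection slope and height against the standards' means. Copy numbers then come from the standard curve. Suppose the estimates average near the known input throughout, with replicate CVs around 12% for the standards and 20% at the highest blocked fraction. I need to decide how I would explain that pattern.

Blocked primer competes for binding sites but cannot be extended, so fewer templates are copied in each cycle. The curves become later and shallower, which would make a simple threshold method underestimate input. Cy0, where the inflection tangent meets the baseline, partly compensates because a shallower tangent reaches further back. The slope and height correction addresses the remaining bias. Means near the known input across the series indicate that this compensation works over the range tested.

One concern is that correcting each well with its own fitted parameters feeds fitting noise into the result. Its possible size can be read from the CVs. At near-doubling efficiency on the standard curve, 12% corresponds to roughly 0.17 cycle and 20% to roughly 0.29 cycle. Assuming independent errors, the additional scatter is about 0.23 cycle, or 16% in copy number. Noise large enough to undermine the method would be nearer a whole cycle, giving about twofold scatter. Fitting noise may contribute, but the observed spread already limits it to a modest amount. Slope and height are also estimated from many points, and individual correction can remove real differences between wells.

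A second concern is attributing all the extra scatter to that correction. Less efficient reactions accumulate small well-to-well efficiency differences over more cycles, and flatter curves locate the tangent less precisely, so some increase is expected anyway. Comparing corrected and uncorrected Cy0 scatter in the same wells would show whether the correction adds or removes variance.

The pattern is best explained as successful compensation for reduced amplification efficiency, with a modest loss of precision in the most impaired reactions. At a 20% CV, an eight-well mean has a standard error of about 7%, so large residual bias would be visible. It can be reported as approximately unbiased quantification for this plasmid across the blocked fractions tested.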